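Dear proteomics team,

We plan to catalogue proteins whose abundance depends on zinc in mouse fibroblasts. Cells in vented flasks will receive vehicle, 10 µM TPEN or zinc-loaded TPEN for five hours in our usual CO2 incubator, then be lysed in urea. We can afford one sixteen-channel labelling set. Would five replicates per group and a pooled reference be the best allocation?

Thanks for asking early. All your contrasts hinge on a single subtracting agent. When such an agent removes two things, both losses get booked to one, however many replicates you run. Honey researchers face this with catalase, which destroys peroxide but can also weaken the antibacterial compound methylglyoxal, exaggerating peroxide's contribution.

Your second loss is copper, so copper-dependent proteins could swell the zinc catalogue. In vented flasks, TPEN can take tightly bound Cu(I), because oxidation traps it as Cu(II). Zinc-loaded TPEN spares both metals and won't expose the mistake.

Use four independent replicates of four groups instead: vehicle, TPEN, PSP-2 and PSP-2 preloaded with equimolar Cu(I). PSP-2 crosses membranes and is selective for Cu(I); start with 10 µM for five hours, which roughly halves copper in copper-supplemented fibroblasts but needs checking in your medium. Check viability first, and save cells for ICP-MS. We will flag TPEN hits that also change with empty, but not loaded, PSP-2 as copper-linked, and report the rest only as zinc candidates.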